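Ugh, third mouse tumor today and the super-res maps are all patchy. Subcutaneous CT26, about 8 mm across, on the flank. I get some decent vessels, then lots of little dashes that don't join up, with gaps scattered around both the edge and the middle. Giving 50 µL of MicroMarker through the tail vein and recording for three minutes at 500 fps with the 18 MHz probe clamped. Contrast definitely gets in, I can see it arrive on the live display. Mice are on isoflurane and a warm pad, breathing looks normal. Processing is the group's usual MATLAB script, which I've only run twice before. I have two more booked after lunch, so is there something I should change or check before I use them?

Yes, check this morning's data first. My best bet is that tracking is breaking up slow tumor bubbles, which you can fix afterward, but rule out acquisition problems before lunch ends.

1. Overlay detections and tracks on the filtered movie. If visible bubbles are missed, lower the threshold. If they're detected but unlinked, allow gaps of two or three frames and check the linking distance, frame rate and pixel size. If they blink out in the movie, remove fewer SVD components.

2. Plot detections over time. An overlapping swarm followed by very few means the bolus gives little usable recording. Dilute the same dose and infuse it over six to ten minutes, or split it into four or five small injections, recording throughout.

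3. Watch the B-mode for breathing motion, since clamping the probe doesn't hold the flank still. If dropouts follow breaths, support the tumor away from the body wall without squeezing it, discard those frames and register the rest.

For the next mouse, I'd use the slower delivery and longer recording, save raw IQ, and inspect the result before starting the second. CT26 can have a necrotic center, but that wouldn't explain dashes around the rim too. If the checks show nothing, run a colleague's good dataset through your script, and postpone the last mouse if tumor limits allow.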